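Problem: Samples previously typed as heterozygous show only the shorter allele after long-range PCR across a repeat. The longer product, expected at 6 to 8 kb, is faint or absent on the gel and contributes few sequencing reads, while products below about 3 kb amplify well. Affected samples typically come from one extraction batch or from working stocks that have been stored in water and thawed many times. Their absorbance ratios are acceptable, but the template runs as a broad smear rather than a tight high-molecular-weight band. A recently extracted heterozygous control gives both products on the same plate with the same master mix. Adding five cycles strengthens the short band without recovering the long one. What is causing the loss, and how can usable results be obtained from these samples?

The template is fragmented. Few molecules still span 6 to 8 kb, so the short allele takes over. Harsh extraction and repeated thawing in water explain the affected groups, and the good control clears the reagents. Absorbance ratios don't measure integrity, and extra cycles only favour the short product further.

The reliable fix is intact DNA. Use an untouched archive aliquot, unless it is from the bad batch, or re-extract gently with wide-bore tips and no vortexing. Look for most DNA above 20 kb on a TapeStation or low-percentage gel, and store aliquots in 10 mM Tris, 0.1 mM EDTA, pH 8.

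For irreplaceable samples, deplete short fragments by size selection if there is enough material, and try a repair mix such as PreCR, which mends nicks but not double-strand breaks. Use two to four times more template, brief denaturation, about a minute of extension per kb and the original cycle number, in several replicates. Size-selecting the products before sequencing enriches any faint long allele.

A similarly sized non-repeat amplicon is a quick test of which samples are usable. If it fails, repeat-primed PCR can usually still detect the expansion, though it cannot size it. Report short-only results from degraded samples as inconclusive, never as homozygous.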